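In acute hippocampal slices from young adult mice, practical experience is that even 20 µM NMDA for 3 minutes can leave some neurons irreversibly depolarized. The usual way to induce chemical long-term depression (LTD), applying NMDA and simply washing it out, assumes that cells recover. Discarding those that don't can bias your results toward resistant neurons.

**What should I do instead?**

The recommended approach is to follow the pulse immediately with the NMDA receptor antagonist APV, at 100 µM for 5 minutes. Throughout, use artificial cerebrospinal fluid containing 1.3 mM MgCl₂ (up from 1.0 mM) and 1 mM sodium ascorbate, which improve cell health in practical experience. This recipe hasn't been compared with plain washout for cell loss or LTD size.

Give time-matched controls APV alone, and count lost cells in every group. If failures persist, weaken or shorten the pulse and confirm that LTD remains.

**Doesn't APV block LTD?**

APV prevents LTD when present throughout induction, but not when it follows the pulse. Cells typically depolarize strongly, fire for a few minutes and repolarize. An hour later, evoked excitatory currents are roughly 30% below baseline.

**Why do some cells fail to recover?**

One untested explanation is that NMDA receptors stay active after the pulse. Alternatively, the pulse itself may overload cells weakened by slicing or patching, in which case slice health and pulse strength would matter more than APV timing.

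**Is my preparation affected?**

To keep plain washout, first interleave it with sham solution switches in current clamp, using about ten cells per group, one per slice. Count cells lost or still over 10 mV above baseline after 20 minutes of washout. More failures after NMDA reveal the problem, but not its cause: adopt the recipe, then recheck recovery and LTD. If both groups fail often, improve slice or recording quality and repeat. If both recover, keep washout and keep counting, because small pilots miss rare failures.

**Where does this apply?**

The experience comes from CA1 pyramidal neurons in slices from 6–8-week-old mice at about 32°C. Check other ages and cell types before assuming they recover.

Plain washing works for short-term structural imaging in coverslip cultures, although that doesn't show the cells repolarize. It is right for measuring natural recovery or NMDA receptor responses just after the pulse, which APV would alter. Otherwise, when following individual neurons in young adult slices, end the pulse with APV.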